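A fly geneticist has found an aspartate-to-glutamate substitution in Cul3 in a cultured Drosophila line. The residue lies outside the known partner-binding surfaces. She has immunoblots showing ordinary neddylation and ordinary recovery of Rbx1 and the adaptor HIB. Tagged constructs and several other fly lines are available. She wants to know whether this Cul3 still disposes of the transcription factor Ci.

Begin with what sets band intensity. At steady state, Ci abundance is S = p/(b + k), where p is synthesis, b is the background decay constant and k is the ligase's contribution.

In a simple model, k is proportional to A × R × T, representing assembled, neddylated ligase, substrate recruitment and ubiquitin transfer. Her blots address only A. Even a conservative, distant scaffold change may lower R, so k could be near zero. Three tests follow.

First, lowering k raises S. Using matched, nonsaturating expression at which wild type clearly lowers Ci, calculate (S_vector − S_variant)/(S_vector − S_wild-type). Normal function gives one, and no effect gives zero.

Second, bound Ci reflects both binding strength and supply, so accumulation can conceal a low R. Equalize supply by brief proteasome inhibition, then compare Ci recovered per precipitated HIB across those three conditions.

Third, removing the ligase multiplies S by (b + k)/b, which equals one when k is zero. Therefore, deplete Cul3 and HIB separately and verify their loss. A rise confined to wild-type lines suggests that her line's pathway was already inactive.

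Experimental support for such defects is slim, so these measurements must decide the matter in flies.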